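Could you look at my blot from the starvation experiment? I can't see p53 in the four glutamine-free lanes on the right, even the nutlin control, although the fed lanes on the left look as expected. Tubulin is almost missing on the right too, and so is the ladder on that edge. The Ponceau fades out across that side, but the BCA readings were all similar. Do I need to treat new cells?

No, probably not. This looks like a failed transfer on the right, because starvation can't remove the ladder, and the Ponceau fades in the same place. Rerun your remaining lysates.

1. Uneven contact is likeliest, usually from tired sponges or trapped air. Replace flattened pads, use fully soaked filter paper covering the whole gel, and roll each layer. The cassette should close snugly.
2. Part of the membrane may have been dry. Wet PVDF completely in methanol, then equilibrate it in transfer buffer. Nitrocellulose needs only buffer.
3. The apparatus may be transferring unevenly. Check that buffer covers the whole sandwich, or that semi-dry plates are clean and the lid sits level.

If you still have the gel, stain it with Coomassie. More protein left on the right confirms poor transfer, although an empty gel doesn't exclude it.

For the repeat, load 20 to 30 µg per lane, alternate fed and starved samples, and put ladder on both edges so position can't mimic a treatment effect. Check the Ponceau before blocking, and borrow another transfer unit if that side fades again.

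You only need new cells if the lysate has run out. Nutlin inhibits MDM2 directly and should still raise p53 without glutamine, so if that lane stays low with even Ponceau and tubulin, check the dosing and cell health before interpreting the others.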